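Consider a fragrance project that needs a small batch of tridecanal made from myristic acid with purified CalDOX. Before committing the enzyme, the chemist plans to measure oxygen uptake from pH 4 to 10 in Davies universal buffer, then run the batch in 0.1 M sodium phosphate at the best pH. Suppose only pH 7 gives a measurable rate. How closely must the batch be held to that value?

A hasty report would describe a sluggish enzyme that needs exactly pH 7, and both claims would be wrong. In suitable single buffers, purified CalDOX and its relative LepDOX remain near full activity from pH 6 to 9. Davies buffer leaves activity only at pH 7, roughly tenfold below that in Tris. Moving the batch into 0.1 M phosphate would also cost activity, since both enzymes are much slower there than in acetate or Tris of equal pH.

Obtain the profile with 0.1 M sodium acetate at pH 4–6, Tris–HCl at pH 7–9 and glycine–NaOH at pH 9–10. Measure initial oxygen uptake at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. Check the pH in the reaction itself, particularly for acetate at 6 and Tris at 7, where buffering is weak. Plot the buffers separately, retaining both values at pH 9.

Take the batch's pH tolerance from those curves, and use Tris–HCl at pH 7 to assay the enzyme and make the tridecanal.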